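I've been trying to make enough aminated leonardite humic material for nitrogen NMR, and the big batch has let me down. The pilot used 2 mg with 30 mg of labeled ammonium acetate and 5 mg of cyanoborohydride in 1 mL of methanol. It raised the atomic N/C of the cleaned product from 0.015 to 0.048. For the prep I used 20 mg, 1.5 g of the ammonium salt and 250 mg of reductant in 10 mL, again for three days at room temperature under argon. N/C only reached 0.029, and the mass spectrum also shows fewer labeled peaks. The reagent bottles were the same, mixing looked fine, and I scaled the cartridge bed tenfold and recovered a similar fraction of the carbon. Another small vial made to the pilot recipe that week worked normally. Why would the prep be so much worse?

My best bet is too much reagent. Amination of natural organic matter can peak at an intermediate dose, so an overdose looks much like an underdose. Your humic material and methanol went up tenfold, but both reagents went up fiftyfold. Assuming about 30% oxygen, that took you from roughly 10 equivalents of ammonium and 2 of reductant per sample oxygen, a sensible dose, to 50 and 10. I'd repeat it with 20 mg of material, 300 mg of ammonium salt and 50 mg of reductant in 10 mL. If you need more incorporation, extend the reaction to a week, accepting some loss of carbon recovery.

Why the excess hurts, and which reagent is responsible, is uncertain, but I'd consider these:

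- The salt may have aggregated or precipitated the humic material, hiding reactive sites. A fine, dark suspension can look well mixed. Dissolve the material first, then add reagents at the pilot concentrations.
- The extra reductant may have converted more carbonyls to alcohols, which cannot be aminated. Use the lower dose and allow an hour or two with ammonium before adding it.
- The cartridge received five times more salt per gram of sorbent, which could alter loading pH and retention of polar amines. Similar carbon recovery makes this less likely, though a small nitrogen-rich fraction could escape. Dilute the load and match the pilot's pH.

To separate these, run four 1 mL vials with cheap unlabeled salt: the pilot recipe, fivefold salt, fivefold reductant, and both. Centrifuge them after an hour and compare pellets and supernatant color, then resuspend, finish the reaction and measure N/C. A fifth pilot vial, given the extra salt just before cleanup, tests the cartridge. Keep acidification in the hood because of HCN.

If the vial with both excesses works normally, look at the larger vessel's seal and the longer workup. The dependable fallback is to pool ten pilot vials, which still uses only a fifth of the isotope you spent on the prep.

Keep the disappointing batch, too. It gained about 40% as much nitrogen as the pilot and may serve for setting up the NMR experiment.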